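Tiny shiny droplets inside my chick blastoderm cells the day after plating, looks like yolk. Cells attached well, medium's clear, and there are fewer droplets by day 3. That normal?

Yes, that's normal, and they almost certainly are yolk. Blastoderm cells come packed with yolk granules and lipid droplets, which look bright under phase contrast. The cells use them up and share them out as they divide, so fewer droplets by day 3, with good attachment and clear medium, is just what you'd hope to see. They usually fade further over the first passage or two.

Carry on with your usual feeding. A few things help at this stage:

- If loose yolk is obscuring the cells, rinse gently with warm medium at the next change. The droplets inside the cells won't wash out and don't need to.
- Judge the culture by its colonies, looking for compact patches of small cells with large nuclei and prominent nucleoli. Larger cells that stay very yolky often come from the area opaca, so favour the compact patches when you passage.
- Yolk can autofluoresce, so include an unstained control if you do immunofluorescence on early cultures. A far-red secondary usually gives a cleaner background.

I'd only look again if droplets or vacuoles started increasing while growth slowed or cells flattened or detached, which would suggest stress or differentiation. A quick photograph now will give you a handy reference for what a healthy early culture looks like in your next prep.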